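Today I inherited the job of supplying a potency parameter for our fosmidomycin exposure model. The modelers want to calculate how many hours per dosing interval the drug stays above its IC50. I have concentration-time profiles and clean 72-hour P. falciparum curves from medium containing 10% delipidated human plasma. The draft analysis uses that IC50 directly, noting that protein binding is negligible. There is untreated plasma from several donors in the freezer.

My main concern is that this IC50 could overstate the hours of coverage. Negligible binding says nothing about what plasma feeds the parasite. With synthesis inhibited, it salvages prenols for protein prenylation, and 10% whole plasma is enough to raise the IC50 roughly threefold over the delipidated value. Geranylgeraniol is the likely contributor. During simple exponential elimination, tripling the threshold removes about 1.6 half-lives of coverage, provided the peak still exceeds it.

The evidence behind threefold is narrow, so I need our own ratio.

First, I'll keep half of each donor's plasma whole and extract the other half. After dialyzing out the solvent, I'll supplement the extracted medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Normal growth afterward won't prove equivalence.

Next, I'll pilot the whole-plasma IC50 and center the extracted series on a third of it. Twofold steps spanning sixteenfold above and below should do, with adjustments if either plateau is missing. I'll run the pairs simultaneously, compute R = IC50(whole)/IC50(delipidated) for each donor, and report exp(mean(ln R)) with the spread.

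To verify salvage, I'll add an arm with 5 µM geranylgeraniol, leaving room for the IC50 to climb by more than an order of magnitude. If I can borrow a prenol kinase knockout, I'll take its dilutions far lower. It should be unrescued and largely indifferent to extraction. If it shifts as much as the control line, I'll investigate other causes, starting with solvent carryover.

The modelers will get the whole-plasma IC50 and its donor range, with the delipidated value as a sensitivity case. I can't describe that case as having no salvage, because incomplete extraction or erythrocytes may still provide prenols. Lipid-rich albumin carries geranylgeraniol too, so it offers no shortcut. I'll also state that these are culture parameters, and that a clinical effect of salvage has not been established.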